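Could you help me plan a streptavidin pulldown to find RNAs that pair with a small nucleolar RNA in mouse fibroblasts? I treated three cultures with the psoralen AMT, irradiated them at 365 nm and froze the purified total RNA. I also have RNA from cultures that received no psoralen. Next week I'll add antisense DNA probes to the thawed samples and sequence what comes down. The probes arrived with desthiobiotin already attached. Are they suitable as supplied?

Yes, use them as supplied. A preattached tag causes trouble when it sits on a photoreactive probe during irradiation, because weak contacts between RNA and the tag or linker can become covalent. That situation calls for an alkyne probe and tagging afterwards. Your irradiation finished before the oligonucleotides ever met the RNA, so a click step would only cost material. Carry out an ordinary hybridisation capture.

1. Check RNA integrity, treat with DNase and remove the enzyme. Set aside 5% of each sample as input.
2. Divide the remainder equally between antisense and scrambled probes with the same tag. Process the psoralen-free RNA alongside, to reveal partners that associate without crosslinking.
3. Heat briefly to open RNA structure, then hybridise for several hours in a buffer and at a temperature suited to the probes' melting points.
4. Add blocked streptavidin beads with enough capacity for all the oligonucleotide, and mix for 30–60 minutes.
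5. Wash about five times in warm 2× SSC with 0.5% SDS, keeping below the melting temperature of the probe duplex.
6. Elute with excess free biotin, digest the DNA probes and purify the RNA.
7. Reverse the psoralen crosslinks with a brief 254 nm exposure on ice, treating inputs identically. Keep it short, since this light damages RNA.
8. Measure the bait and two unrelated transcripts by RT-qPCR. Assaying equal proportions of input and eluate, calculate percent input as 100 × f × 2^(Ct_input − Ct_pulldown), where f is the reserved amount relative to the amount used in that capture. The antisense probes should recover far more bait than the scrambled ones.
9. Sequence all three replicates and their controls, using a library method that retains short RNAs. Look for enrichment over both controls, with correction for multiple testing.
10. Examine candidates for direct complementarity to the probes, and confirm promising partners with a second, nonoverlapping probe set.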